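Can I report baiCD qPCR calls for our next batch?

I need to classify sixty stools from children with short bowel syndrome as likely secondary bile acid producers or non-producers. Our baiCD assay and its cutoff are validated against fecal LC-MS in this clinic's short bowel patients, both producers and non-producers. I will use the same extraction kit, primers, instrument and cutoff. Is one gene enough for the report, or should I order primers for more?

One gene is enough here. The time to worry is when someone infers production from baiCD detection without checking it against chemistry. In metagenomic read searches of stool from children with this condition, baiCD is found almost everywhere, as are baiA, baiB, baiF and baiH, even where there is hardly any product.

What settles your case is that the assay is validated against bile acids in the same patient population, with non-producers included, and you are keeping the workflow unchanged. An assay that lit up regardless of production would have failed that validation. The behavior of a read search is no reason to overrule direct evidence about your own PCR, so there is no need to buy more primers.

Run the plates with your usual standards, extraction blanks, no-template controls and inhibition check, and repeat any samples that fail your normal acceptance criteria. Cite the validation in your methods, apply the established cutoff, and report the sixty calls.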